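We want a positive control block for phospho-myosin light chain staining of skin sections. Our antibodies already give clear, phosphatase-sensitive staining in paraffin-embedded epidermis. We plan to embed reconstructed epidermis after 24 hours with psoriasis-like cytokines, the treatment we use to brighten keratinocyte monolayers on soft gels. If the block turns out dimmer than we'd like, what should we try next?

Best answer: I wouldn't blame the antibodies, given that they already detect the phosphorylated protein in paraffin sections.

You are borrowing an inducer from one arrangement of cells for use in another. A treatment that boosts a signal on one kind of attachment can deplete it where cells depend on a different kind, so "positive" is a property of treatment and preparation together.

Your monolayers have matrix adhesions that inflammation enlarges, while your block has junctions that it weakens. That is only a proposed explanation, but expect these cytokines to lower phospho-myosin in stratified epidermis despite raising it on soft gels. You would be dimming your own control.

Try leaving the cytokines out. Embed untreated and treated tissue side by side, with identical fixation. The untreated piece should show basal cytoplasmic phospho-Ser19 and continuous phospho-Thr18/Ser19 outlines in the spinous and granular layers. Don't select a piece for its nuclear YAP or disrupted junctions, as neither signals high phosphorylation. Once you have confirmed the pattern in your line, use untreated tissue as the positive control and treated tissue as the low-signal reference.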